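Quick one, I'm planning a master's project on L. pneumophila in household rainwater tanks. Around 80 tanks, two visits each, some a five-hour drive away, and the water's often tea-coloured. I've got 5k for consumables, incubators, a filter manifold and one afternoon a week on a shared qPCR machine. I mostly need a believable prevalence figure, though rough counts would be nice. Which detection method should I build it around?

I'd build it around qPCR, with culture on a subset. Frozen filters suit long drives and one machine slot a week, and tank water often overgrows culture plates. Your figure will be the prevalence of L. pneumophila DNA, including dead cells, so report it that way.

Collect a litre from the tap people use, keep it cool and dark, and filter within 24 hours. Pass up to 500 mL through 0.4 µm polycarbonate, record the volume if it clogs, and freeze the filter, ideally at minus 80°C. Use a published, species-specific mip probe assay in duplicate, with a standard curve for genome units per litre, plus field and extraction blanks. Allow eight to ten plates.

The tea colour is your main risk, because humic substances inhibit PCR and create false negatives. Use a soil or water extraction kit with inhibitor removal, put an internal control in every reaction, and rerun at 1:10 if it is delayed by more than about two cycles. Report samples that stay inhibited as indeterminate. At roughly 20 to 25 per sample, 160 samples should cost 3,200 to 4,000, but get quotes.

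Spend the remainder culturing about 30 fresh samples on GVPC, with acid and heat pretreatments, at 36°C for ten days under containment level 2. Confirm colonies with your PCR, since latex misses some environmental strains.

Legiolert is the better core method if you need live counts and can borrow a tray sealer. However, brown water can mimic its positive signal, so you'd need dilution and PCR confirmation of positive wells.

Before committing, spike water from five of your darkest tanks to check recovery and the detection limit. Decide beforehand what counts as positive, and calculate prevalence per tank, since repeat visits aren't independent. Eighty tanks gives a 95% interval of about nine points either way at 20% prevalence.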